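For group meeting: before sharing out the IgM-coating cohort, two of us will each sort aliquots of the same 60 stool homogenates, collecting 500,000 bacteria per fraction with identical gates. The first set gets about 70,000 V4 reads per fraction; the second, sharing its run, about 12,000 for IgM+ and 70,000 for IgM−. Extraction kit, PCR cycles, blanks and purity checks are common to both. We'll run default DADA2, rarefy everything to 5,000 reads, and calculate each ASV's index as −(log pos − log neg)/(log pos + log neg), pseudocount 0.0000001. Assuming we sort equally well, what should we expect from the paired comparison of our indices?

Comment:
With the same homogenates and gates, we need to ask what else could separate our results. Half a million bacteria yield little DNA, so reagent contaminants will appear, but we share cell numbers, kit and cycles, and they should affect us about equally. Sampling cells adds little noise, since an organism at one in 5,000 still contributes about a hundred. Rarefaction adds much more, though by itself it favours neither of us.

The unequal depth looks as though rarefaction has handled it, but DADA2 sees the reads first. By default it infers variants separately in each sample, does not call singletons, and needs substantial support to split a rare sequence from an abundant relative. An ASV at 0.02% gets about fourteen reads out of 70,000, but only two or three out of 12,000, before filtering and sequencing errors. It will often survive in the deep library and be discarded or absorbed in the shallow one. Drawing 5,000 reads afterwards cannot restore it, so our second set should have extra zeros specifically in IgM+.

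Would that move the index enough to matter? Using relative abundances, an ASV at 0.02% in both fractions scores zero. If it disappears from IgM+, our pseudocount puts that base-ten log at −7 against −3.7, and the index becomes about −0.31. Losing a single rarefied read thus looks like a real lack of coating. Both sets will have chance zeros in either fraction, but only the second has this additional push in one direction.

We should therefore expect close agreement for abundant ASVs and systematically lower indices in the second set for rare ones, even with equally good sorting. We can be fairly confident of the direction, while the size depends on how many ASVs sit near the detection limit. Before reading any difference as a sorter effect, we'll subsample all the raw libraries to a common depth of about 12,000 and run DADA2 on those.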